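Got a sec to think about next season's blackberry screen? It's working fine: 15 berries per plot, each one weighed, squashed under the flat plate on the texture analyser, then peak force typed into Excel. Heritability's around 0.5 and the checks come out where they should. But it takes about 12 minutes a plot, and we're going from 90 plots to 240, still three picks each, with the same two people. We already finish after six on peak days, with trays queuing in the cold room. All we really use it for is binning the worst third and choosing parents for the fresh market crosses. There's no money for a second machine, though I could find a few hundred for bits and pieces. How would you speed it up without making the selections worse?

I'd keep the compression test, strip out the handling and drop to about eight berries. You need 4.5 minutes a plot to fit 240 into your current hours, and eight berries at 25 seconds plus a minute's changeover gets you there.

1. Stop typing. Have a macro extract peak force and export it, and buy a barcode scanner and labels for plot IDs.
2. Weigh each sample in bulk and divide by the count.
3. Shorten the plate's travel. Start just above your tallest berry and speed up the return, keeping test speed and compression depth unchanged so readings stay comparable.
4. Have one person feed the machine while the other weighs and lays out berries, bringing trays out in sequence for a consistent fruit temperature.
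5. Keep all three picks, since another date usually tells you more than extra berries on the same day.

Before committing, repeatedly subsample six, eight and ten berries per plot from this year's data and compare the bottom third and top parents with your actual choices. Swaps near the cutoff are harmless, but if good parents drop out, use ten. Then time a dry run on shop fruit.

If peak days still overrun, skip the third pick for plots that were clearly soft twice. Save the full 15 berries for likely parents, where mistakes cost most.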